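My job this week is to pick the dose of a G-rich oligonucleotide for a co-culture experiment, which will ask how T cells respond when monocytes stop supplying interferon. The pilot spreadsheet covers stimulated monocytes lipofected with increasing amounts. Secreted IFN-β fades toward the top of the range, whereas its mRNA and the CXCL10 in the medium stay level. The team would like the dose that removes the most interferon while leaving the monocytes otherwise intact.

Picking the top dose could make us credit interferon loss for T cell effects caused by monocytes that are barely making protein. Level CXCL10 cannot reassure me, since it can escape a general translational shutdown. With interferon mRNA preserved, I need viability and polysome profiles at candidate doses, against a control with terminal guanines swapped for thymines. I will check for polysome loss and use RT-qPCR on spiked fractions to see whether IFNB1 shifts lighter and CXCL10 heavier. If interferon only falls when global translation does, no dose is suitable, and I will suggest blocking the interferon receptor.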